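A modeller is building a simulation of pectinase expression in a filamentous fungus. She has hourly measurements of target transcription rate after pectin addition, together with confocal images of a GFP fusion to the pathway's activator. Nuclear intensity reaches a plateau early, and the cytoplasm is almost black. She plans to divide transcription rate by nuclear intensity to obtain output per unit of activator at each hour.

First measure the denominator with an anti-GFP Western blot of biomass frozen at each imaging time, separating full-length fusion from free GFP at about 27 kDa.

To see why, let P be intact nuclear fusion and G be fluorescent nuclear remnants. Assuming equal brightness and complete maturation, intensity is F = c(P + G), where c is constant. Proteolysis can destroy the activator but spare GFP, converting P into G. If the remnants stay inside, F holds steady and the cytoplasm remains dark while P falls. Such retention appears to occur in Trichoderma reesei, but check your fungus by imaging a GFP-only strain.

Define the intact fraction as f = P/(P + G). Then P = fF/c, so dividing by F alone makes declining abundance look like declining potency.

Estimate f as the unsaturated full-length band divided by all GFP-specific bands. Use nuclear fractions, extracted cold with protease inhibitors and equally loaded, alongside untagged, GFP-only and stable-fusion controls. If f stays high, keep F as the denominator. Otherwise, divide transcription rate by the loading-normalized full-length signal.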